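**Ranking fluconazole partners by lasting killing**

In time-kill assays, strong early killing by a fluconazole combination does not guarantee lasting killing. In wild-type Candida albicans in YPD with 10 µg/ml fluconazole, cyclosporin A (1 µg/ml) and brefeldin A (15 µg/ml) give similar killing at 24 h. By 72 h, the cyclosporin cultures are proliferating, while the brefeldin cultures stay at or below the detection limit. FK506 (1 µg/ml), another calcineurin inhibitor, allows regrowth too. Ranking by kill rate or 24 h counts can therefore advance a partner whose effect fades.

Fast killing can also last. Fluconazole with both brefeldin and cyclosporin beats either pair at 24 h and remains suppressive at 72 h. Early counts are still right for measuring speed, and 48 h is enough to reject a combination that has already regrown.

The cause of regrowth is not established. Survivors may develop resistance that no longer depends on calcineurin, or the inhibitor may be underdosed or lose activity, so a ranking applies to the doses used. Late counts expose regrowth either way. With other strains, media or partners, sample late anyway, since it costs little.

One way to run the assay is to start near the conventional 10⁵ CFU/ml, with replicates and untreated and single-drug controls. Sample at 0, 24, 48 and 72 h, even from cultures that look cleared. Plate washed cells on drug-free agar, including 100 µl undiluted for a detection limit of 10 CFU/ml, and keep a wide dilution series at late times to capture regrowth.

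Calculate net kill as log₁₀(CFU/ml at 0 h) − log₁₀(CFU/ml at 72 h), with three logs being the conventional fungicidal threshold. For cultures with colonies at 72 h, calculate rebound as log₁₀(CFU/ml at 72 h) − log₁₀(lowest CFU/ml), and judge it against variation between replicates. For undetectable counts, substitute the detection limit and report the result as a bound. Combinations undetectable at 72 h are tied, and are not necessarily sterile.

If a culture rebounds, retest its survivors in fresh drugs at the original density and doses, alongside the parent strain. Renewed killing points to drug loss or temporary adaptation, so try redosing first. Continued growth while the parent is killed points to resistance or lasting adaptation, so try another partner.

Plan every comparison of lasting killing to run the full three days, report 24 h killing separately, and rank partners by viable counts at 72 h.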